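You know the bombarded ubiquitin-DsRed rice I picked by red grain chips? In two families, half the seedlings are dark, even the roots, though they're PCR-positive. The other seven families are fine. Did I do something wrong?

No, I doubt you did anything wrong. This looks like transgene silencing in those two families. Bombardment often inserts several rearranged copies, which can shut down even a ubiquitin promoter. A chip only reports on the endosperm, so a grain can be red while the seedling from its embryo is dark. Seven good families suggest your picking and imaging are sound, and dark roots rule out masking by chlorophyll.

Silencing can also depend on dose, with homozygotes switching off while hemizygotes stay bright. That would darken about a third of the seedlings from red grains at a single locus, which can easily look like half in a small batch. The less likely explanation is that faint chips let some nulls through and the PCR bands are contamination.

The quickest check is to take fresh leaf from a few dark and bright siblings and repeat the PCR with wild-type and water controls, ideally using primers spanning the promoter and DsRed. Look at their young root tips at a longer exposure beside wild type, too. If the dark plants remain positive with clean controls, they are carriers with little or no expression. If the bands disappear, they were nulls, and you just need a stricter brightness cutoff. Only if those events matter would I add qPCR to see whether the dark plants have twice the dose.

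I'd carry on with the seven good families and drop these two, since even their bright plants may give dark offspring. If one is irreplaceable, self several of its brightest plants and check about twenty seedlings from each, measuring any linked gene of interest separately by RT-PCR. Don't use the dark plants as negative controls, because they still carry the insert.

Keep chipping next time, but sow a few extra and check the roots at four or five days before potting up. Recheck the good families once they're homozygous, before you bulk seed.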